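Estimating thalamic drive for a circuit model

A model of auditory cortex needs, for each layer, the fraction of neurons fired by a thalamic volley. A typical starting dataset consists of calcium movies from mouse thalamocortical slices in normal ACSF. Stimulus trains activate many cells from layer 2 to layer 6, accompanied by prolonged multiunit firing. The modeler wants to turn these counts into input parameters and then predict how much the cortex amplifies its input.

Measure the input fractions in high-divalent ACSF, at a current that reliably produces network bursts (UP states) in normal ACSF. Existing counts already include recurrent firing, so using them would inflate the input and understate amplification. Weak stimulation makes the opposite error, because currents too small for UP states often miss direct spiking too. Support for that ordering is limited, so test it with graded currents.

Establish consistent UP states with four pulses at 40 Hz. Change to phosphate-free, sulfate-free ACSF containing about 4 mM CaCl₂ and 4.2 mM MgCl₂. Proceed only if bursts cease and the early field potential is preserved. Persistent bursts call for less current, retested in both solutions. Average at least nine burst-free trials, score ΔF/F above three baseline standard deviations over roughly 130 ms, and divide responders by imaged neurons in each layer.

Confirm recovery on washout, verify short, consistent latencies by patching, and exclude antidromic cells using CNQX plus APV. Because high divalents raise spike threshold, also run the model with somewhat larger input fractions.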